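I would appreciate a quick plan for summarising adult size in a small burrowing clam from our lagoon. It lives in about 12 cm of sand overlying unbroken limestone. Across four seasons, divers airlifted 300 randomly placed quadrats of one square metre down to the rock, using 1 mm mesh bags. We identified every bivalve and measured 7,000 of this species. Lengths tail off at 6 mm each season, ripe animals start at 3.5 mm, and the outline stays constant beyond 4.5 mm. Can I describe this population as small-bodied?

Yes, you can. I would hesitate if the clams had come from surface tows or a few short cores in deep sediment. Such collections can repeatedly overlook large individuals, and finding ripe small ones does not show that growth has ended. Your divers, though, removed the entire sand layer across a wide area, leaving no deeper refuge.

Scarcity is of little concern too. With nothing larger in 300 square metres, the approximate 95% upper density limit is 3/300, or one per hundred square metres. Clumping would relax that somewhat, but so many scattered quadrats give good coverage.

Go ahead with the standard summary.

1. Draw a length histogram for each season.
2. Give 6 mm as the observed maximum and 3.5 mm as the smallest ripe length.
3. Describe and photograph adult form using shells above 4.5 mm, where the outline has stabilised.
4. State the sand thickness, area cleared and mesh size.

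You need no additional collecting, and you can call the lagoon population small-bodied without a special caveat.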